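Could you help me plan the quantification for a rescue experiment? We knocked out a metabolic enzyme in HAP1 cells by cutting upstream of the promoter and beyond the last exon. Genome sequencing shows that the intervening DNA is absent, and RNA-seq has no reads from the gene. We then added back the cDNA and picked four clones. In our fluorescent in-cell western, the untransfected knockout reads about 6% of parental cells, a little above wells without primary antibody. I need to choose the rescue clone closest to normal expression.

You can use the knockout as your blank. Weak staining deserves suspicion when a line has only a damaged start codon or a frameshift just after it, because the surviving mRNA may be translated from a downstream in-frame ATG. Your cells have lost everything from the promoter through the last exon, and both DNA and RNA data confirm it. Their 6% is assay background. Nonspecific binding of the primary antibody can explain why they read above wells that lack it.

1. Seed parental cells, the knockout and all four rescue clones on one plate at similar densities, with at least three wells each. Spread each line across the plate so that position does not track with genotype.

2. Fix, permeabilize and stain the wells together, including a total cell stain. Keep a few wells without primary antibody for troubleshooting, and a few without cells to measure the plate's own fluorescence.

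3. Scan at settings that leave the brightest clone unsaturated. Use a cell dilution series to confirm that your seeding density lies in the linear range.

4. Subtract the cell-free reading in each channel. Then divide each well's antibody signal by its cell stain signal, and average the wells for each line.

5. Calculate relative expression as (R − K)/(P − K), where R, K and P are the normalized means of the rescue clone, knockout and parental cells. A value of 1 means parental expression.

6. Repeat with cultures grown on three separate days, using each plate's own controls. Report the mean and spread across days.

7. Choose the clone that stays closest to 1, and check under a microscope that its expression is reasonably uniform between cells.

There is no reason to build another deletion line or to report the 6% as remaining enzyme.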